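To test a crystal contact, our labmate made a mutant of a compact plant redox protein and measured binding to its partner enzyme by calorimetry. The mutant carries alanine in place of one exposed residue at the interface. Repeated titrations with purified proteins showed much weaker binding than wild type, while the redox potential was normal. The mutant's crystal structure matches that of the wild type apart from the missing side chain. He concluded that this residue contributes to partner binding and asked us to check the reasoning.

The reasoning holds. The time to doubt a loss-of-function assignment is when a stretch of chain has been cut out. A large deletion can disable an intact element beside it, and even a short one can pull two domains too close together. Survival of another function excludes neither effect, so those experiments call for small deletions through the region and its flanks, isolated fragments and same-length replacements.

He changed one surface side chain, leaving the chain length intact, and the structure shows that the surrounding residues remain in place. A surface substitution is also the appropriate tool for a compact fold, where small deletions could all destroy the structure and reveal nothing about the interface.

He should finish in the usual way. He can fit each titration, compare dissociation constants obtained in the same buffer at the same temperature, and calculate the binding penalty as ΔΔG = RT ln(mutant Kd/wild-type Kd), with T in kelvin. He should give the uncertainty across replicates and keep his statement that the residue contributes to binding.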